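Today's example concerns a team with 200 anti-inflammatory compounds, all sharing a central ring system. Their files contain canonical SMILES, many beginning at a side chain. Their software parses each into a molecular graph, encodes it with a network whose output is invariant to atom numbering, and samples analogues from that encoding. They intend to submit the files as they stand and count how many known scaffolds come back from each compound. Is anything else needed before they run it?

Notice that the encoding is invariant to atom numbering. That settles whether those side-chain beginnings matter.

They would matter for a model that reads SMILES, writes SMILES from left to right, and was trained on randomised, aligned pairs. Such a model seems to treat the opening of its input as something to keep. You would then write the central ring system first, so that the edits tended to fall on its surroundings.

Here, the string is only a way of delivering a graph. Start it at the side chain or start it in the middle, and the network computes the same representation. The generator has no way of knowing which atom you wrote first, so reordering cannot change the distribution of its proposals.

The team should therefore submit the files as planned. They then extract Bemis–Murcko scaffolds and, for each compound, calculate the fraction of distinct known scaffolds recovered, excluding its own from numerator and denominator. The average answers their question at the sampling budget they used.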